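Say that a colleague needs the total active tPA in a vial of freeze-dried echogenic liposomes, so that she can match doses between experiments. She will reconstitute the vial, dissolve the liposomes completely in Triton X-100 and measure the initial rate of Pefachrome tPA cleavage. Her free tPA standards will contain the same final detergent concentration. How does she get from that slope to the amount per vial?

Fit the detergent-containing standards to v = b + kc, where v is rate, b is the blank, k is the calibration slope and c is active tPA concentration. Complete lysis exposes all the enzyme, and matching detergent gives the sample the same k. Therefore, c = (v − b)/k.

Trouble arises when intact activity is called external, because shielded tPA can cleave small substrates, with results differing between labs. A total never uses that assumption. With overall dilution factor f and reconstitution volume V, she should report **fV(v − b)/k** per vial.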